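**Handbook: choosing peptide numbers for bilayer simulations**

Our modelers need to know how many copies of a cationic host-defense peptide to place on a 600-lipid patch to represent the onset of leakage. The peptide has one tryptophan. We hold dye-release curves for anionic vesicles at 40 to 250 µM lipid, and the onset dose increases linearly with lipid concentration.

A copy number taken from that line could overload the patch. Leakage yields apparent partition coefficients, sometimes severalfold above fluorescence values. How widely this holds is uncertain, so measure your own system.

1. Recreate the incubations without dye, matching concentrations, buffer, temperature and time, because binding depends on them.
2. Collect full spectra with stirring and 280 nm excitation. Subtract vesicle blanks to remove background.
3. Fit peptide alone, at concentration C, with a log-normal band of amplitude A₀. This calibrates free peptide.
4. Fit mixtures with that fixed shape and position at amplitude A, plus an unconstrained log-normal bound band. This isolates free peptide, F = CA/A₀.
5. Calculate loading, x = (P − F)/L, from total peptide P and lipid L. To catch artifacts, require a blue-shifted bound band, x between zero and P/L, and no aggregation by dynamic light scattering.
6. Interpolate x at the onset dose for your chosen lipid concentration, since partitioning can vary non-monotonically with both. Give the modelers 600x, rounded.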